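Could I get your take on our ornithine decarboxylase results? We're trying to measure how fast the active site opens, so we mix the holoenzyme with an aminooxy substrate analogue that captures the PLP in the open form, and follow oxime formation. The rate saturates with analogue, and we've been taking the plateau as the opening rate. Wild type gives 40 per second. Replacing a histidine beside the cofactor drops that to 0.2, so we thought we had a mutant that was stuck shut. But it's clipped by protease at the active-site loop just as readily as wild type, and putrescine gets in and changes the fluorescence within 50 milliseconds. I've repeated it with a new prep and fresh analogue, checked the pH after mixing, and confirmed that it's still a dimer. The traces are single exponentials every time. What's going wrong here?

Most likely the mutant opens normally, and your plateau measures oxime formation. Saturation also arises when the analogue binds first and then reacts in a slower step. That step is first-order, so more analogue can't speed it up, and the traces can still be clean single exponentials. A histidine beside PLP could easily assist that chemistry through proton transfer or cofactor positioning. Putrescine entry within 50 milliseconds implies access at roughly 20 per second or faster, a hundred times your plateau, and the proteolysis agrees.

The quickest test is to repeat the concentration series on both proteins with a different trap, such as hydroxylamine or methoxyamine. A shared rate-limiting opening step should give the same plateau, so any mutant rate well above 0.2 per second rules that out as the opening rate. These traps also form oximes, so another slow plateau wouldn't prove slow opening. Also collect spectra during the first second with your analogue. A fast change before the oxime appears would show that it is already inside. A pH series can then probe the histidine's role.

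Less likely, the mutation has shifted the resting cofactor into a less reactive form, or makes the analogue bind unproductively. Compare the holoenzyme bands near 420 and 330 nm for the former. Normal reactivity with the small traps would suggest the latter.

Treat the wild-type 40 per second as a lower limit on opening, too, since it may also reflect chemistry. To compare access, run a stopped-flow putrescine series on both proteins, ideally alongside a competitive ligand that cannot react with PLP.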